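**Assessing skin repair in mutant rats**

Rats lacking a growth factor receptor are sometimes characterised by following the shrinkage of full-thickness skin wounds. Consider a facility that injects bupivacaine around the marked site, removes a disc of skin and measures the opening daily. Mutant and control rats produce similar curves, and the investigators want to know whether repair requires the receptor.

A drug shared by both groups can still distort their comparison. In mice, bupivacaine at the wound can retard early closure for days and abolish the advantage of normal animals, although wounds finally seal on schedule. Increasing group size merely measures the suppressed difference more precisely. The evidence is limited, laboratories disagree, and its relevance to rats needs checking directly.

Assign rats of each genotype at random to bupivacaine or saline, and run all four groups together. Provide a uniform alternative analgesic under veterinary guidance, bearing in mind that systemic drugs may also alter repair.

Convert each measurement to a fraction of the original area. Average each pair of consecutive daily fractions from day 0 to day 5, then total the five averages for each rat. Calculate the mutant-minus-control difference under saline, subtract the corresponding difference under bupivacaine, and attach a confidence interval. Size the groups for this contrast using pilot variance.

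Masking is indicated when the drug both slows controls and narrows the difference. Until that test is done, report that no difference was detected under bupivacaine, that the drug could conceal one, and that the receptor's role remains open.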